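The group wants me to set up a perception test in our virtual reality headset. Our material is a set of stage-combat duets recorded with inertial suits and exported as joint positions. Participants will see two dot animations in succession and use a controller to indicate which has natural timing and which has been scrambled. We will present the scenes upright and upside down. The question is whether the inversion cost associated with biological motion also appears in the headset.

The animation software makes it easy to delay an entire arm, and that sounds suitably like a whole-body manipulation. However, intact limbs shifted against each other give about the same threshold upright and inverted, probably because the performer goes on looking human. I could end up blaming the headset for a null result caused by my foil. What I need is for shoulder, elbow and wrist to disagree in time, and likewise hip, knee and ankle. I'll work on the exported positions so that the software's skeleton cannot pull them back together.

First I'll strip the head and sample three limbs, each with three joints, for natural and scrambled performers alike. I'll cut the foil independently of the target, with length S of about 1.5 seconds and spare frames on either side. My strength variable is k = (W − S)/S, with W the window enclosing all the shifted segments.

Next I'll generate three uniform offsets between −kS/2 and +kS/2. Those three serve for every limb, one per joint, in a newly randomized order each time. All limbs thus have the same average shift. On the frame at time t, I look up each joint at t plus its offset.

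To stop people following one dot, I'll light only half the trajectories at once and move dots to new ones after staggered lifetimes of about 120 milliseconds. Inverted trials flip both animations. Each orientation gets its own staircase on k, and I'll fit the 75 percent correct level and take inverted over upright for each person. I anticipate roughly two.

I also want the matched control, where each limb moves as a unit by one of the three offsets. That should give roughly one. It needs over double the viewing time, so I won't shorten the clips, and both schemes get equal durations. If they still differ when inverted, I'll hunt for low-level cues or unequal scrambling.

The evidence covers only a narrow kind of two-person display, so I'll pilot both schemes in the headset before booking participants.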